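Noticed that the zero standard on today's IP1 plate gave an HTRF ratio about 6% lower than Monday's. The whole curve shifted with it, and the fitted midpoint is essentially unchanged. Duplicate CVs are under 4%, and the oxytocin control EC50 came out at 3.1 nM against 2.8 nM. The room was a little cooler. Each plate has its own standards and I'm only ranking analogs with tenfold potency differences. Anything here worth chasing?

No, there's nothing here worth chasing. A 6% shift in the whole curve is ordinary day-to-day variation for HTRF, and the cooler room could easily account for it. Your midpoint is stable, the duplicates are tight, and 3.1 versus 2.8 nM is effectively the same EC50, nowhere near enough to disturb a ranking based on tenfold differences.

Convert each plate's ratios to IP1 concentrations using its own standards, which takes care of the shift, and fit your analog curves to those concentrations. Keep oxytocin on every plate so you can express potencies relative to it across days. I'd only look again if its EC50 moved more than two- to threefold or the assay window kept shrinking over successive runs. Keep today's data and carry on.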